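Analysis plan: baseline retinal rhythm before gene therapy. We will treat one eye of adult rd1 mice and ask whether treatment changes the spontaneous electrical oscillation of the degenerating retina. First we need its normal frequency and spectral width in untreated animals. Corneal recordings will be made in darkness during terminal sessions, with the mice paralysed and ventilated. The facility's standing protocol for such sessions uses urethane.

We will amend the protocol to use intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), without benzodiazepines. Urethane slows the rd1 rhythm to about 7-8 Hz and narrows it to roughly 1 Hz, so our baseline would largely describe a drug effect. Ketamine/xylazine gives a 10-15 Hz peak about 5 Hz wide, matching isolated retina in frequency, even with paralysis and ventilation.

Top-ups of 10% of the ketamine dose will begin within the first hour, on a schedule established in unparalysed mice. Surgical anaesthesia and ventilation will precede paralysis. We will monitor heart rate continuously and supplement at any sign of arousal.

For each eye, we will filter five-second epochs at 1-45 Hz, reject artefacts and average the spectra. Log power will be fitted as an aperiodic background plus Gaussian peaks. The Gaussian mean gives the frequency, and 2.355 standard deviations gives the full width at half maximum.

All groups will receive the same anaesthetic. Evidence for this choice is limited and lacks an awake comparison, so we will report values as anaesthetised baselines.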